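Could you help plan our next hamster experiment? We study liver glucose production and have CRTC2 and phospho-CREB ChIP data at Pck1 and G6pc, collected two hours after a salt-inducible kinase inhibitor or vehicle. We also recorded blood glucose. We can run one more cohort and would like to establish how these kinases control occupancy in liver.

First, find out whether your drug changes the hormones regulating those genes. Measure glucagon and insulin from about 30 minutes to one day after dosing, including your two-hour harvest. Glucose readings cannot replace this. If glucagon rises, it could generate a hormone-sized CREB signal that you would mistakenly assign to liver kinase inhibition.

The concern comes from mouse kidney, where YKL-05-099 can increase enhancer phospho-CREB along with serum parathyroid hormone, while SK-124 can recruit CRTC2 without either increase. Results differ among laboratories and may not extend to glucagon, so let your own samples decide.

Next, add an inhibitor from another chemical family that leaves glucagon unchanged, and confirm that it recruits CRTC2. Include each vehicle and a glucagon arm, piloting harvest times separately so that you catch brief responses.

For both antibodies, express normalized signal relative to matched vehicle. Whatever both inhibitors reproduce is probably on-target. Whatever appears only with glucagon and a glucagon-raising compound is probably secondary. Reserve animals for glucagon receptor blockade, under which secondary effects should fade and direct ones remain.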